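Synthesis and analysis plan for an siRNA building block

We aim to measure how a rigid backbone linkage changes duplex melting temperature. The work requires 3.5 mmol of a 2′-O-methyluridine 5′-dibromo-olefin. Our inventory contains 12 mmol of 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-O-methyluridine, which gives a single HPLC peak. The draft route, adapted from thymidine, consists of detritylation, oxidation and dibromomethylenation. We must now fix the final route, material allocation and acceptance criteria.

We will add an N3 benzoylation ahead of detritylation. As drafted, the route risks turning most of the stock into a polar product that cannot be driven onward. Reaction between uracil and the 5′-aldehyde is the suspected cause, though the byproduct's structure is not established.

Protection will use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine at room temperature for 3–4 hours. After workup, one hour in 3% trichloroacetic acid in dichloromethane with triethylsilane (3 equivalents) will expose the alcohol. Purified material will advance only if it lacks the imide NH and shows a benzoyl carbonyl near 168–170 ppm.

Shielded IBX oxidation (2.5 equivalents, acetonitrile, 85 °C bath, two hours) will follow. The filtered, dried aldehyde will be added to CBr₄/PPh₃ (2 and 4 equivalents, premixed in dichloromethane at 0 °C) and stirred for two hours at room temperature.

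Assuming roughly 35% overall, we allocate 10 mmol, plus 1 mmol for a pilot. Acceptance requires a vinyl doublet near 6.25 ppm in CDCl₃ and a dibromide isotope pattern. A mostly polar pilot will trigger a check for benzoyl loss.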